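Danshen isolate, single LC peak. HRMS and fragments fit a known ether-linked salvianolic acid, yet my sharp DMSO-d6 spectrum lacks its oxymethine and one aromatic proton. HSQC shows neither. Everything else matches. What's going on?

Most likely both protons are there but broadened into the baseline, possibly by conformational exchange. This can happen beside the ether while everything else stays sharp, and HSQC can miss them too.

Add a few microlitres of D2O, rerun with water suppression off and recount, including broad new peaks. If signals are still missing, record HSQC and HMBC at 50 to 60 °C, then try methanol-d4. A NOESY cross-peak between the recovered protons helps locate the ether.

If neither returns, consider a carbon-carbon linked isomer. That removes one aromatic proton, frees a phenol and moves the methine upfield, while keeping the formula and possibly the fragments. Look in the HSQC at roughly 40 to 60 ppm carbon, especially under the water and DMSO signals, then for HMBC correlations to a newly quaternary aromatic carbon and its neighbours. Co-inject an authentic sample if available, since separation rules out the known compound.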